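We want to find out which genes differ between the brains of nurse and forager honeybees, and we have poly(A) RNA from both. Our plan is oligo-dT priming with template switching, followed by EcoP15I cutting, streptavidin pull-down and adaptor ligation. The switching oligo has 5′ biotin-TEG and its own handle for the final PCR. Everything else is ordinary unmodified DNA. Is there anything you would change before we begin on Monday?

Add 5′ biotin-TEG to your oligo-dT primer too, and retain it on both primers when making double-stranded cDNA. Left bare, the primer can generate byproducts containing its own sequence, which waste reads. They may arise when the enzyme copies the primer and then switches templates, acquiring the handle.

Although poly(A) ends will also stick to the streptavidin, they lack that handle and should not amplify exponentially. How much the change helps is not established, so run a pilot and count primer-containing reads in both orientations before filtering.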